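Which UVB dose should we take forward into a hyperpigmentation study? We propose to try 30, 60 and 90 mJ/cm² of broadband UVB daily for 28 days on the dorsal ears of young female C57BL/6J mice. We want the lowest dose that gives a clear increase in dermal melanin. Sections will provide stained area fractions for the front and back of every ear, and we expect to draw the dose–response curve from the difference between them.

Write E(d) and S(d) for mean dermal melanin on the exposed and shaded faces at dose d. The response you want is E(d) − E(0). Since untreated faces are similar, E(0) ≈ S(0), and your planned difference expands to

E(d) − S(d) ≈ [E(d) − E(0)] + [S(0) − S(d)].

It gives the response only if the second bracket is zero. At 60 mJ/cm² on this schedule that bracket is positive, because shaded dermal melanin sinks below unirradiated levels. The difference thus exaggerates the response. Whether the fall occurs at your other doses isn't established, so you cannot treat it as a constant offset.

Measure E(0) and S(0) in matched, unirradiated mice that share the depilation and anaesthesia. Stain all groups together, scoring dermis and epidermis separately. At each dose, calculate both brackets, with a positive second bracket showing that the within-ear figure is inflated. Compare E(d) + S(d) with E(0) + S(0) before claiming net dermal gain. Choose the lowest dose at which E(d) clearly exceeds E(0).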